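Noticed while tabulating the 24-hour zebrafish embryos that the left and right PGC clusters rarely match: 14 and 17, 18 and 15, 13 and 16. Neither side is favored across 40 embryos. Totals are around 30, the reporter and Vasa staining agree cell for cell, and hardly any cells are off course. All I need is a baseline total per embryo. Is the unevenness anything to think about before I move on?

No, that unevenness is normal. PGCs start in clusters positioned randomly relative to the body axis and aren't divided equally between sides. If 30 cells each picked a side by chance, the sides would differ by about four on average, so your differences of three are unremarkable.

Add left and right for each embryo, treat the few strays consistently, and report the mean, standard deviation and n. Totals can vary between clutches, so use sibling controls for later comparisons.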